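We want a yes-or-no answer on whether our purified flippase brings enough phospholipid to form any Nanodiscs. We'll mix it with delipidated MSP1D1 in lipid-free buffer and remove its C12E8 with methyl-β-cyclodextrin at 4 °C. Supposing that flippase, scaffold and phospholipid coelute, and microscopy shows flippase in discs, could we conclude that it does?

Your method pairs rapid removal of a solubiliser with cold, which can leave components too little time to arrange themselves. That is probably why cyclodextrin gives fewer, less uniform DOPC or DOPS discs in the cold than in a brief incubation at 30 °C, even though those lipids stay fluid. Your yield may suffer too.

To mislead you, however, that loss would have to affect your answer, as it could if you were counting discs or interpreting their absence. You are asking whether any form, and supposing that they do. Cold cannot supply phospholipid, and the flippase preparation is its only source. Run the experiment at 4 °C as planned, and if you see that result, conclude that the protein brings enough lipid to form discs.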